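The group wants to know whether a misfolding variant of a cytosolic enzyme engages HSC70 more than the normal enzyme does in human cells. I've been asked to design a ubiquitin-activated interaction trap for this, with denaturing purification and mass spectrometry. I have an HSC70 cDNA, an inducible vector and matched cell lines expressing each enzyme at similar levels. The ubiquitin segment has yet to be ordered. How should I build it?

The obvious fear is that a misfolded enzyme will cling to the chaperone after lysis, but denaturing purification strips away such noncovalent passengers.

I'm more interested in the fact that my capture device is itself one of the cell's sorting labels. Fastening a working label to two proteins can change how long they survive. What I recover then reflects both how often they meet and how quickly the joined pair is cleared.

If I simply ordered natural ubiquitin, each trapped enzyme would be tied to an available lysine 48 and to a chaperone that helps send clients for degradation. HSC70 traps made that way lose nearly all their significant partners, probably because chains form at that lysine and the proteasome removes the conjugates. HSP70 escapes the problem, so a successful HSP70 design would be no guide. With both enzymes at background, I might report that misfolding makes no difference to engagement.

I'll therefore order K48R ubiquitin and fuse it to HSC70's C terminus. The matched control will be K48R with the last two glycines deleted (ΔGG), and I'll add a ubiquitin-only construct to exclude proteins caught without the chaperone. Once a blot shows laddering from the active bait and none from ΔGG, I'll purify about twelve of each per cell line and normalize to recovered bait. I'll compare the two enzymes only after the K48R trap has recovered HOP, HIP and HSP90 in both lines.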